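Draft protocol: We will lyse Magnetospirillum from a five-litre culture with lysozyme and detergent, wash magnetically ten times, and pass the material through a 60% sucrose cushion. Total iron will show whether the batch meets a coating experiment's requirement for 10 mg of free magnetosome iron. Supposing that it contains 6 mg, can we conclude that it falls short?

Comments: The assay assigns a whole sum to one ingredient, which overstates that ingredient whenever others contribute. Here, unlysed cells can outlast the washes and cushion, with perhaps only 25–45% of their iron in magnetite. At 90% lysis and equal recovery, the estimated overstatement is 25–45%, enough to make an inferior lysis method seem more productive.

That may well happen in this batch, but cells can only add iron. A total of 6 mg means at most 6 mg in free magnetosomes, which is below the requirement either way. Proceed as drafted.

1. Mix the preparation and digest an aliquot.
2. Measure iron and scale to the batch volume.
3. If the total is 6 mg, prepare more material.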